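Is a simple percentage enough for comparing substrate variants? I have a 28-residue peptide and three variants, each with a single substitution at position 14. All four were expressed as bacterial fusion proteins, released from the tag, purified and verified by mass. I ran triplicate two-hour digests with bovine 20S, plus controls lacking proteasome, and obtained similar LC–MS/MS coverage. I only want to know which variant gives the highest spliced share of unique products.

Yes, the simple percentage answers your question.

It causes trouble when a panel mixes short and long substrates. Products carrying an original end are much more often spliced than those from the interior, and they make up more of a short substrate's products. A ranking can then mostly reflect length. All four of yours have 28 residues and identical ends, so none has that built-in advantage. Bacterial expression also spares you the faulty chains from chemical synthesis that can resemble splices once digested.

Search each variant against its own sequence using identical settings, and remove whatever appears in its control. Where a sequence can be explained by ordinary cleavage, count it as non-spliced. Divide distinct spliced sequences by all distinct sequences in each replicate, and plot the three values for each variant with their mean. Show the underlying counts too, and name a winner only if its lead is convincing against the replicate scatter.

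Describe the result as a ranking of these four peptides by spliced share of detected sequences. Ranking their molar yields would require quantitative measurements.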